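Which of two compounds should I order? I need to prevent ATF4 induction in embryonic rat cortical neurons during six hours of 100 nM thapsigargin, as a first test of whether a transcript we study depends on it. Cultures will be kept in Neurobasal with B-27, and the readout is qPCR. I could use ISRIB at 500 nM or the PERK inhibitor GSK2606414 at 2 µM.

You are choosing between blockers at two different steps of a pathway, and counting on either to remove the same downstream product. A diagram makes such blockers look equivalent, but it does not say how completely each controls each output in a given cell. If the product survives treatment, everything that depends on it will appear not to.

For you, the steps are PERK's phosphorylation of eIF2α and the effect of that phosphorylation on eIF2B, which ISRIB counters. Should ATF4 persist, your transcript could stay high and you would wrongly call it ATF4-independent.

Order the PERK inhibitor. In these neurons at these doses, it strongly reduces ATF4, whereas ISRIB can leave ATF4 nearly intact despite restoring translation to a similar, partial degree. ISRIB does block ATF4 in HEK293 cells, and the difference remains unexplained. Results from other labs are mixed, so verify the suppression in your own cultures, with an ISRIB arm alongside if you can borrow some.

Fix sister coverslips at six hours, co-stain ATF4 and MAP2, and measure background-subtracted nuclear ATF4 in MAP2-positive cells under vehicle, stress, and stress plus drug. Interpret the qPCR only where neuronal ATF4 has actually dropped. If the transcript drops too, follow up with an ATF4 knockdown, because inhibiting PERK changes other things as well.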